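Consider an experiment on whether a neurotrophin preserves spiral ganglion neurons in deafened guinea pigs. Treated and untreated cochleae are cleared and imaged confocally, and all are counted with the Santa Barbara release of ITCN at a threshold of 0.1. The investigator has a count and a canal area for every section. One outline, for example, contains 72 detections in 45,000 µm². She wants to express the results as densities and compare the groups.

Most people would begin by dividing each count by its area, and here that is correct. ITCN counts need rescaling when they were made at threshold 0.0, reportedly the fixed setting of the version on the official ImageJ website. Such counts run roughly 60% above manual ones. This investigator used 0.1 throughout, so multiplying by the conversion factor of 0.63 would create an undercount.

Take about five mid-modiolar sections per region, with Rosenthal's canal outlined and the size settings matched to the pixels. Calculate density as 10,000 × count / area in µm². The example gives 16 neurons per 10,000 µm². Average within regions and then within each cochlea, and compare the groups with the animal as the experimental unit.

Ordinary validation still applies. Have some identical areas from every turn counted blind by hand, and check that the ratio of manual to automated totals is close to one. Report the plug-in's source and threshold, and state that no version correction was needed.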